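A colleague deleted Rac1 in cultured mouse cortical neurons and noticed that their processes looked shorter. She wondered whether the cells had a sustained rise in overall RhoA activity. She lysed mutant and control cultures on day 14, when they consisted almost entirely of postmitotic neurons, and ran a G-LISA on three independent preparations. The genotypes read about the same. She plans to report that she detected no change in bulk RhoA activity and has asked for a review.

Her comparison suits her question, and she can report it as planned.

A normal RhoA reading deserves suspicion when the cells are proliferating and the mutant rounds poorly or mistimes mitosis. Rac1 loss can raise RhoA activity specifically in G2, and a lysate of mixed phases dilutes that rise. If a fraction f of cells has a k-fold increase and activity is otherwise equal, the assay reads about 1 + f(k − 1) times control. Such cultures call for synchronized fractions alongside the asynchronous sample.

Her cultures, however, consist of postmitotic neurons. They have left the cell cycle, so there is no G2 subpopulation whose signal could be diluted. Thymidine or a Cdk1 inhibitor would add drug exposure without enriching any phase.

She should finish with the ordinary checks.

1. Confirm that both genotypes had similar density, medium and feeding times, and that Rac1 protein was lost in the mutant.
2. Confirm that the samples were lysed quickly on ice, since RhoA hydrolyzes its bound GTP during handling.
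3. Check that protein was equalized, that the positive control worked, and that the readings fell within the linear range of the assay.
4. Blot matched lysates for total RhoA, so that a change in abundance is not confused with a change in activation.
5. Subtract the blank, average the technical wells, and compare genotypes with each independent preparation counted once.
6. Report the ratio of mutant to control with its confidence interval, which shows how large a change remains compatible with her data.

If those checks pass, her conclusion stands as worded. She detected no change in bulk RhoA activity in these neurons on day 14, and she needs no further culture conditions to say so.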